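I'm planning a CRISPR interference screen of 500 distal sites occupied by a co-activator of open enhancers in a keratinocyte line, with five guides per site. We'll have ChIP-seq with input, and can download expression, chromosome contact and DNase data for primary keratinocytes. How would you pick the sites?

You'll be spending effort on individual hits, so you need to know how many will hold up. A false discovery rate won't tell you, because it only judges signal against background.

Even below 1%, about a third of distal peaks can lie in closed chromatin, where your protein shouldn't be. They are unexplained and, on thin evidence, mostly fail validation. Including them would waste guides and make bound enhancers seem more dispensable than they are.

Call peaks and remove artifacts as usual, then keep only those whose best 250 bp directly overlaps a DNase-sensitive region. The primary keratinocyte map is a suitable stand-in for your line. Before ordering guides, check about a dozen random kept peaks and a dozen dropped ones by qPCR in two independent ChIPs. Provided that only the kept ones commonly reach twofold enrichment, choose your 500 from them.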